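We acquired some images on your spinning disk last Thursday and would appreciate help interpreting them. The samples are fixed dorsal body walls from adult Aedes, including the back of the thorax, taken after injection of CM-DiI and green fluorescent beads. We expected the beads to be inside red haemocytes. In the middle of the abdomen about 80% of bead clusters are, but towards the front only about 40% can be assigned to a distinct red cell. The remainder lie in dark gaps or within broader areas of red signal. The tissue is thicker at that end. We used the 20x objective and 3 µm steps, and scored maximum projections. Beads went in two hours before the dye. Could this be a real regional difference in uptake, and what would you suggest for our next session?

It could be real, but I suspect dissection and imaging first. Flight muscle disrupted by dissection takes up CM-DiI and hides haemocytes in the thorax and first abdominal segment. Thick tissue also dims deep cells and adds haze on a spinning disk, while projections merge signals from different depths. Even the 80% may be an overestimate.

I'd consider these causes, in order:

- Labelled muscle could explain the broad red areas, though not the dark gaps. Look for red fibres in Thursday's stacks.
- Poor visibility at depth could explain both. Use single slices and orthogonal views, scoring clusters as inside, outside or unresolved. If the difference disappears at matched depths, it is probably optical.
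- Some haemocytes may be poorly labelled, since CM-DiI staining varies. A shallow cluster beside a nucleus, within a cell outline but without red signal, would suggest this. Use freshly diluted dye and allow 20 to 30 minutes at rearing temperature.
- Beads may be lodged outside cells, particularly among muscles near a thoracic injection site. Vortex and sonicate them beforehand, rinse the preps consistently, and see whether the pattern moves with abdominal injection.
- Haemocytes gather around the abdominal heart ostia, where flow brings beads to them, so capture really could be better there.

For the next session, inject Hoechst with the dye and first image through the dorsal cuticle of intact, cold-anaesthetised mosquitoes, wings aside and thorax uncompressed. Score thorax, first segment and mid-abdomen separately, though you may still miss deep cells. Then fix, dissect and rescore the same animals, looking for newly red fibres. Avoid picking away muscle, and don't rely on fixation or rinsing to prevent the staining.

Mount dissected walls with the inner surface towards the coverslip and a spacer. Add far-red phalloidin for cell outlines, avoiding detergent if possible because it can weaken the DiI. Map at 20x, then use a 40x or 60x objective, ideally water or silicone immersion, with steps of about 0.5 µm. Acquire channels sequentially, and bring bead-only, dye-only and uninjected controls to check bleed-through and autofluorescence.

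Keep your timings and compare regions within five or six animals, treating each mosquito as one replicate. I'd believe a difference that persists among well-resolved clusters in intact animals. If the front remains unreadable, try a point-scanning confocal, or use pHrodo particles, which brighten in acidic phagosomes and report uptake independently of DiI. Cryosections could help with depth, but they also cut the muscle.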